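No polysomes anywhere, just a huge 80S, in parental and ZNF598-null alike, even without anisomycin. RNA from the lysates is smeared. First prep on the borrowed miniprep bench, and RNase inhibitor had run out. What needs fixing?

This is almost certainly RNase contamination, most likely RNase A from the miniprep bench, since the resuspension buffer is loaded with it. Light digestion cuts the mRNA between ribosomes and collapses polysomes into 80S, and having no inhibitor left them unprotected. Runoff also gives a large 80S, but would not smear the RNA.

These lysates can't be rescued for profiles, so start again with the following changes:

- Move to a bench where nobody does minipreps, and use different pipettes, filter tips and fresh tubes. Clean any shared racks and equipment with an RNase decontaminant, because ethanol and autoclaving won't reliably remove RNase A.
- Discard every solution opened there, including sucrose stocks, and remake them with RNase-free water. Clean and thoroughly flush the gradient maker and fractionator too.
- Wait for the inhibitor, or borrow some, and add it fresh to the lysis buffer at 100 to 200 U/ml with 1 mM DTT. Heparin at 0.2 to 1 mg/ml is a workable substitute for profiles alone, but it inhibits reverse transcription and can displace ribosome-associated factors.
- Wash and lyse ice-cold, keep 5 to 10 mM magnesium and your usual cycloheximide, and clear the lysate promptly. Snap-freeze whatever you aren't loading straight away.

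Before repeating the whole experiment, test one dish of untreated parental cells. Extract RNA from part of the lysate, alongside some cells put straight into TRIzol. You want sharp 28S and 18S bands at roughly 2:1, followed by a gradient with a clear polysome ladder, since mRNA can be nicked while rRNA still looks fine.

If only the lysate RNA is smeared, incubate good RNA with each buffer for 30 minutes at 37°C and run a gel to find the source. If both are smeared, check the cells, extraction reagents and gel tank. Should the RNA be intact but polysomes still be missing, use fresh cycloheximide and recently fed cells at about 70% confluence.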